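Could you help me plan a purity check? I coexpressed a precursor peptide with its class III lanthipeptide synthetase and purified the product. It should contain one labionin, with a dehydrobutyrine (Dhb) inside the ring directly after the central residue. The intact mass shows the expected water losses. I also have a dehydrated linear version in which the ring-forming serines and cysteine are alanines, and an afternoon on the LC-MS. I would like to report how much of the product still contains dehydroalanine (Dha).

A quick thiol-labeling assay that counted every adduct as Dha could make a fully cyclized batch look mostly unfinished. Labionin can strongly activate the neighboring Dhb despite its crowded quaternary carbon, probably by distorting it.

Establish the ring first. Look for no iodoacetamide adduct (+57.02 Da) and suppressed fragmentation within the ring. Then hydrolyze, derivatize and use LC-MS to distinguish labionin from isobaric lanthionine plus Dha. That analysis addresses your purity question. Protect or replace any histidine that the enzyme could add to Dhb, since this addition leaves the mass unchanged.

Next, treat each peptide at about 10 µM with 10 mM β-mercaptoethanol in 20 mM Tris, pH 8.0, at 37 °C. Measure the +78.01 Da adduct at one and five hours. Calculate f = adduct/(adduct + unreacted), assuming similar ionization, and check that k = −ln(1 − f)/t stays roughly constant.

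Dhb alone could label most of the cyclic peptide by five hours while the linear version stays untouched. That expectation rests on one scaffold, so let your paired samples test it.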